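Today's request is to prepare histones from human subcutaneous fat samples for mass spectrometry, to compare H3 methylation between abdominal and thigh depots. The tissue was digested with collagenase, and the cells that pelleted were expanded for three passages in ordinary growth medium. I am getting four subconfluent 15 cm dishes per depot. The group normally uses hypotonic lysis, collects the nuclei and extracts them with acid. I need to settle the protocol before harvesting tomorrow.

Would collecting nuclei cost me much histone? It can with mature adipocytes, which are almost entirely oil and are better homogenized directly in sulfuric acid. But my cells pelleted and were grown without differentiation. They are stromal cells, with no large fat droplet and plenty of cytoplasmic protein worth removing.

I will follow the usual protocol: lyse in cold hypotonic buffer with inhibitors, pellet the nuclei, extract in 0.2 M sulfuric acid, clarify, and precipitate with trichloroacetic acid. Both depots will go through it side by side.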